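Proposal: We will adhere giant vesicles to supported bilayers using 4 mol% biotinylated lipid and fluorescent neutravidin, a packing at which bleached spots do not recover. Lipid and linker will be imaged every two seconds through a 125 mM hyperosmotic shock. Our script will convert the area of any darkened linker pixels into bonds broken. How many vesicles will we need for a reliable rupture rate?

Review: One might fear that so dense a patch will never blister, but 125 mM is ample.

My concern is that a script for loaded bonds rests on a test of unloaded ones. An ability that appears only under challenge looks absent when the challenge is left out. A fungal protein that suppresses plant immunity, for instance, seems inert until the trigger of that immunity is supplied too.

Your missing challenge is stretching. Photobleaching reports only thermal motion, so the script would count bonds that were driven elsewhere as broken. More vesicles would merely tighten the error bars on an inflated rate.

Blisters push these bonds aside intact, because stretching drives them far harder than diffusion does. Your crowding will make the holes small and peripheral, but they will still be dark. Before fixing a sample size, run a pilot in which you match holes to lipid domes and integrate background-subtracted linker intensity over the adhered area, following its edge as it expands. Read a steady total as support for displacement, and treat only loss beyond photobleaching as evidence of rupture.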